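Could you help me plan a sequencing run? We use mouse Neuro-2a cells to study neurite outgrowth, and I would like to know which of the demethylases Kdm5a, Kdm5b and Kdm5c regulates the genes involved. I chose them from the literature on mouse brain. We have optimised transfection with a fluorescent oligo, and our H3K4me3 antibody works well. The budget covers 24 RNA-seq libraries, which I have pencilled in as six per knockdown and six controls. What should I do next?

Before committing those libraries, find out whether your cells make all three enzymes. Expression in brain does not guarantee expression in a tumour line. Even papers on the same line can mislead: NSD1 has published phenotypes in human HepG2 cells, yet its mRNA there is about 1% of TBP or less. An siRNA with nothing to deplete still disturbs other transcripts, which you would mistake for targets.

1. Find control Neuro-2a RNA-seq, ideally from two independent sources. For each gene, calculate parts per million as 1,000,000 × its value ÷ the protein-coding total. Compare this with Tbp, a modestly expressed reference, and regard anything under about 1 part per million as suspect. Avoid percentile ranks, which flatter nearly silent genes.

2. Run RT-qPCR and westerns on your own stock beside a line known to express each target. This matters most, because stocks differ. Include a reaction without reverse transcriptase and read the raw Ct values, as percentage knockdown means little near background. Low RNA does not prove the protein is missing, so keep any target whose correctly sized band disappears on knockdown.

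3. If all three pass, keep your layout. If one is undetectable, use six libraries each for the non-targeting control, the two remaining single knockdowns and their double knockdown, with total siRNA held constant. Independent siRNAs are another good use of the freed arm.

4. Pursue any missing enzyme in a line that has it, or restore it in parallel with a catalytically inactive version.

5. Adjust your expectations. With one demethylase missing, losing another may have a larger effect. You would need to test that, and the targets may differ in neurons that express both.

6. Before sequencing, verify that each target dropped from a clearly measurable level, and blot H3K4me3 against total H3. Afterwards, confirm the main outgrowth genes with independent reagents or rescue.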